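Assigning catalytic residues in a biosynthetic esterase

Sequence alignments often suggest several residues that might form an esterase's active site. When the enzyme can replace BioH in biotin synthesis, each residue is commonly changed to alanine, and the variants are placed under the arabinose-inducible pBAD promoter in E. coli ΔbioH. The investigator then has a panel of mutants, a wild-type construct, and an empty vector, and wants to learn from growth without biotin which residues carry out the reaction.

The most important choice is the expression level. A cell needs only a few hundred biotin molecules, and induction can raise expression roughly fiftyfold. At that abundance, even an enzyme lacking its nucleophilic serine may support growth. Mutants should therefore be judged without arabinose whenever the wild type complements without it.

1. Prepare M9 agar containing 0.2% glycerol, 0.05% vitamin-free Casamino acids, and the appropriate antibiotic. Glycerol allows basal expression.
2. Divide it into three batches. Add 0.1 U/mL avidin to the first to capture stray biotin. Add the same avidin and 0.02% arabinose to the second. Add biotin alone to the third, which tests viability.
3. Streak all mutants and both controls on each medium.
4. Base the assignment on the first medium if the wild type grows well and the empty vector does not. If the wild type needs inducer, titrate upward from zero and use the minimum that works.
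5. If every mutant grows uninduced, lower expression with glucose or a lower-copy vector, and verify the wild type again before excluding any residue.

Growth that appears only with arabinose indicates severe impairment and is consistent with loss of the nucleophile. Failure on both biotin-free media also marks a candidate. A mutant that equals the wild type without induction probably has its catalytic residues intact. Failure only under induction should not be read as lost catalysis, because some overproduced esterases cleave an earlier pathway intermediate and inhibit growth.

Unstable proteins can mimic catalytic mutants. Purify each candidate, check its folding, and compare it with the wild type over a range such as 3 to 100 nM, since one high concentration can conceal the defect.

Evidence for rescue of nucleophile mutants is limited, and the residual activity is unexplained. The induced plate shows whether a particular mutant can be rescued. For enzymes that must carry high flux, masking is less likely and induction may be necessary.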